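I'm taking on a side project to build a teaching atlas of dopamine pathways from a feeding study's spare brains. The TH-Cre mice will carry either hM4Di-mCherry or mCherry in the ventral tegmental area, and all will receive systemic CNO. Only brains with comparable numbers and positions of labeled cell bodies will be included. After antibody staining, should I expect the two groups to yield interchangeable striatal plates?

Misplaced injections are the obvious concern, but the inclusion rule screens those out. What remains is that one marker moves freely and the other is part of a larger molecule with destinations of its own. Identical cells can look quite different when one is filled and the other is marked only where a particular protein gathers.

Here the receptor brains would be the ones to lose branches. Students seeing those plates could conclude that the transduced neurons scarcely innervate dorsal striatum, and that the feeding manipulation left it alone, although CNO acting on somata can turn down unseen outputs as well.

So I shouldn't count on interchangeable plates. I expect hM4Di-mCherry mainly in ventral striatum, and plain mCherry may well extend further, with amplification failing to close the gap. Differential trafficking is the probable explanation, and I can't forecast the size of the difference.

I'll draw the pathways from the mCherry brains, after checking that vector parameters and expression times are comparable, and photograph both groups under identical conditions. The fusion plate will get its own caption: "Detectable receptor. Weak dorsal staining does not exclude dorsal projections open to inhibition by systemic CNO."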